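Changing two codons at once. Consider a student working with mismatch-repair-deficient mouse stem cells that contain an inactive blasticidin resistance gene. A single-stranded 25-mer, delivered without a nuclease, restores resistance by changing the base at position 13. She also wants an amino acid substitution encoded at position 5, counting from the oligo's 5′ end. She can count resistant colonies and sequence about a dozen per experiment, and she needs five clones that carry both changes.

Only part of an editing oligo normally enters the genome, sometimes just eight nucleotides. Its 5′ arm is apparently severed by an endonuclease after annealing, so with an ordinary backbone a dozen resistant colonies might include only one double mutant. Shielding the terminus cannot prevent an internal cut.

The remedy is three consecutive phosphorothioate linkages beginning at the outer mutation and running towards the selected one. Here they join bases 5–6, 6–7 and 7–8. Position 5 remains ordinary DNA, position 13 is a locked nucleic acid, and the remaining linkages are phosphodiesters. Adjacency is crucial. It preserves the outer change in most colonies, whereas a block three bases further inward preserves about half, probably because vulnerable bonds remain between mutation and block.

Support is limited to one locus and position, so the student should pilot both backbones and compare resistant colonies per cell multiplied by the double-mutant fraction. She should plate generously, because the second mismatch depresses yield. If that fraction is at least 0.7, sequencing ten colonies supplies five clones with 95% probability.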